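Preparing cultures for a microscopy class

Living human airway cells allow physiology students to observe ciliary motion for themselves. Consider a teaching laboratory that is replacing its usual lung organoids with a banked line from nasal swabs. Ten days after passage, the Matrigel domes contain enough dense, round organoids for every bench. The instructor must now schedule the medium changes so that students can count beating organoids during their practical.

Allow two weeks. Unlike lung organoids, nasal organoids usually remain solid, probably leaving inward-facing cilia little room, so immediate differentiation can disappoint. First enlarge their lumens for four days in growth-factor-free Advanced DMEM/F-12 with 1% each of HEPES, GlutaMAX and penicillin/streptomycin, renewing it halfway. Verify that cavities have opened, then supply complete PneumaCult-ALI with 10 µM DAPT on alternate days. Dense beating should follow in 6–10 days. Because the benefit is unquantified and varies between laboratories, rehearse beforehand alongside directly switched cultures.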